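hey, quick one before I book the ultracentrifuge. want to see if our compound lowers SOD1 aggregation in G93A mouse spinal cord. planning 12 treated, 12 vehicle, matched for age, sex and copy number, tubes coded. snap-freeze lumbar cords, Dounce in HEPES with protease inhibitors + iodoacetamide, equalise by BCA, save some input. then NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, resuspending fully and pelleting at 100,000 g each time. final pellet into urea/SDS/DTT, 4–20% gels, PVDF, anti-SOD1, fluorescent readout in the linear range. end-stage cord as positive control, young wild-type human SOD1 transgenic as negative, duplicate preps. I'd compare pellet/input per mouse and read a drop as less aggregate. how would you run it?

The useful question is whether a SOD1 molecule could switch between soluble and aggregated after the cord leaves the mouse. Snap-freezing gives it little time to change. During thawing and Douncing it meets oxygen and released proteases, so it could be clipped or form new disulfide links. However, the inhibitors and iodoacetamide are there from that first step, which limits both.

Next, a soluble molecule could ride into the pellet inside an organelle or stuck to debris. NP-40 opens membranes, high salt weakens electrostatic sticking, and sarkosyl strips loosely associated protein, while full resuspension releases trapped liquid. The young wild-type transgenic shows us how much abundant, soluble human SOD1 survives all that.

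Could a real aggregate get lost instead? Protein aggregates are much denser than 1.5 M salt, so large ones should still pellet at 100,000 g, and mature SOD1 aggregates should largely withstand this mild sarkosyl wash. Small or fragile oligomers may wash away, but that simply defines our readout as detergent-insoluble aggregate. In the final tube, urea, SDS and DTT should unfold and reduce the material so it enters the gel, and the end-stage cord checks that we can recover and detect it.

We might also worry that the compound merely lowers SOD1 expression. Dividing by input accounts for the amount available, and although aggregation needn't scale proportionally, the same input lanes would reveal a substantial fall. Matching age and copy number removes two major sources of differing burden. Any compound left in the tissue is diluted and then washed out, so it is unlikely to dissolve aggregates during the prep.

I'd book the ultracentrifuge and run it as planned. I'm fairly confident that the risk of a preparation artefact is low, and we can reasonably read a consistent drop in pellet/input as a smaller share of SOD1 in detergent-insoluble aggregates.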